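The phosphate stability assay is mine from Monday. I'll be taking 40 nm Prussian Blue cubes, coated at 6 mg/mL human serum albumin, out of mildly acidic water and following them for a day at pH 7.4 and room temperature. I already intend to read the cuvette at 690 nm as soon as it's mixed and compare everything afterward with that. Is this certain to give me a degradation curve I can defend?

For the decline after mixing, yes, provided I hold the pH steady. These cubes respond to the buffer in seconds, with the maximum moving some 25 nm toward the blue and ending up about a fifth lower. That is reversible acid-base chemistry, whereas breakdown takes hours. My first reading falls after the quick event and at the start of the slow one, which is where I want it. A baseline in water would lump them together.

What I can't claim is that nothing at all is lost during mixing. Acid moves the band back, but it remains unproven that every bit of the absorbance returns after phosphate. To look at that, I can bring a freshly buffered aliquot back to the pH of a matching water dilution, allow for the added volume, and note any deficit as possible early loss. I mustn't overshoot to around pH 5, where clumping inflates the signal.

That check doesn't alter the curve. I'm keeping the plan and reporting 100 × A(t) / A(just mixed) as the percentage remaining since mixing.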